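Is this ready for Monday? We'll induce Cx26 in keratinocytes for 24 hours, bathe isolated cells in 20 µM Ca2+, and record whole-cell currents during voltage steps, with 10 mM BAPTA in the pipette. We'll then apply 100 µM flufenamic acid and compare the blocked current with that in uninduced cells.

Using strong deprivation to activate a target can backfire if the signal also needs a downstream cellular response that the deprivation suppresses. That is the danger in fluorescence add-back assays on these cells. Their area depends largely on a delayed Ca2+ wave, possibly intracellular amplification, which can be present after 60 µM preincubation and absent after 20 µM. There, the starting level must be chosen to protect the wave.

Your measurement has no such intermediate. The electrode records charge crossing the membrane, and the BAPTA is already buffering cytosolic Ca2+, so you aren't relying on a wave for any of your signal. Keep the 20 µM bath to open the channels, and go ahead with the controls you have listed.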